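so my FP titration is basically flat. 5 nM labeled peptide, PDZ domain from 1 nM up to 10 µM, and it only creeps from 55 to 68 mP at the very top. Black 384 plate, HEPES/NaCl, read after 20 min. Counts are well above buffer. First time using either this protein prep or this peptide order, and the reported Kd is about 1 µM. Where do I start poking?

Start with the peptide's order sheet and mass spec report. Most PDZ domains need a free C-terminal carboxylate, so an amidated C terminus or a dye at that end can all but abolish binding. You want the native final residues, a free acid and an N-terminal label. If any of those is wrong, reorder. With a 1 µM Kd you should be about 90% bound at 10 µM, so a late creep suggests much weaker binding or much less active protein than you think.

If the peptide is right, suspect the prep. Recheck the concentration against a gel, since many PDZ domains lack tryptophan and contaminants can dominate the A280. Compare your construct boundaries with the paper's, then look for a clean size-exclusion peak or thermal melt. Make a fresh prep if it's aggregated or degraded. Match the published pH and salt too, and add 1 mM DTT or TCEP if there are cysteines.

The third possibility is that binding barely registers, because the dye swings freely on a long linker or the sample contains lots of free dye. That fits less well, as it should give a small curve that still levels off. HPLC will reveal free dye, which repurification removes, while a mobile dye calls for a shorter linker.

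For the next plate, keep 5 nM peptide, add 0.01% Tween-20 to limit sticking, and take the protein to 100 µM if you can. Include protein-only blanks for scatter, and check that total intensity stays steady. Your 55 mP baseline is plausible, and 20 minutes is normally plenty. A large rise that excess unlabeled known ligand reverses means binding is real but shifted, while one that resists competition is probably nonspecific.

The quickest tiebreaker is a borrowed peptide or protein known to work. Failing that, ITC with unlabeled free-acid peptide gives you both the Kd and an estimate of the active fraction.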